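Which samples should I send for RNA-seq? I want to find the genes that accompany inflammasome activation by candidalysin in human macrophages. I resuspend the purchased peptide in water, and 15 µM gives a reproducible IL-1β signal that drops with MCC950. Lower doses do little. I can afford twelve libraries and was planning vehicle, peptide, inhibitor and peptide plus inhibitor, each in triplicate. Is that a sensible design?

**Best answer:** Hold the libraries until you know what your cells are responding to. Candidalysin in water can be mostly microparticles. That makes it look roughly tenfold weaker, and engulfed particles can activate NLRP3 themselves, so you might be sequencing a particle response.

Open a fresh vial and add neat DMSO, 302 µL per mg of net peptide, for a 1 mM stock. Adding a little DMSO to your existing tube won't rescue it. Titrate on primed cells for three hours, concentrating on 0.1 to 1 µM, with 1% DMSO in every well and its tolerability confirmed. Read IL-1β and LDH, and pick a dose where IL-1β is still climbing.

Inspect old and new dilutions at 200× beside vehicle. Then retest both after an hour with 2 µM MCC950, including nigericin as a positive control. If only the particulate preparation is inhibited, suspect an artefact and reconsider your inhibitor arms.

Labs disagree on this, and the evidence is narrow, so let that comparison in your own cells settle the design.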